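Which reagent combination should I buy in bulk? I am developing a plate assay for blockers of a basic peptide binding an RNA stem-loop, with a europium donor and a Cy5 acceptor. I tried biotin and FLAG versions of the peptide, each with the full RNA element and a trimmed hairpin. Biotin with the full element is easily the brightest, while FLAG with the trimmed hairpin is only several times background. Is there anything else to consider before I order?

Run all four combinations against binding-site mutants and unlabeled competitors, and choose by how much signal they lose. Your screen will detect inhibitors only through that loss.

For each combination, measure the 665/615 nm emission ratio with the normal partners, with no peptide, with labeled RNA lacking its binding site, and with tagged peptide whose key arginines are replaced. Both mutants should approach the no-peptide value, although the RNA mutant may stay somewhat above it. Then titrate in unlabeled partners. A tenfold excess of wild-type competitor should remove a large share of the signal, perhaps two thirds, while mutant competitors should do little.

Your dimmest option may well win. With Tat and TAR, streptavidin detection on either partner can produce intense emission that survives even a thousandfold competitor excess. Longer RNA also adds signal that does not need the binding bulge. FLAG peptide, europium anti-FLAG and a short Cy5 hairpin give only around five to ten times background, but inhibitors can displace that signal.

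Other pairs and buffers may behave differently, so let this control plate decide your order.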